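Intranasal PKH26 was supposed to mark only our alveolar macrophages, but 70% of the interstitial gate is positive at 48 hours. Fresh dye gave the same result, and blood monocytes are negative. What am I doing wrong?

Possibly nothing. Intranasal PKH26 can label most cells gated as interstitial macrophages, so measure each compartment's baseline separately. Some may be misgated alveolar cells, so check these in order:

1. Backgate the positives. High Siglec-F and CD11c indicate alveolar cells, which can gain CD11b during inflammation. Exclude them before gating CD64-positive, MerTK-positive interstitial cells.

2. A dim shift suggests autofluorescence or spillover. Set the threshold with fully stained, undyed lung.

3. Dye may transfer during digestion. Digest labeled lung together with undyed CD45-congenic lung. If the congenic cells turn positive, lavage first and shorten digestion.

4. Free dye may reach the interstitium, which detergent-free sections should reveal. Check that you used the phagocytic formulation with Diluent B, which forms aggregates, rather than Diluent C, and titrate downward.

If labeling remains too broad for your purpose, transfer labeled alveolar macrophages into the airways. Recheck specificity during any allergen challenges, when dendritic cells can transiently acquire dye.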